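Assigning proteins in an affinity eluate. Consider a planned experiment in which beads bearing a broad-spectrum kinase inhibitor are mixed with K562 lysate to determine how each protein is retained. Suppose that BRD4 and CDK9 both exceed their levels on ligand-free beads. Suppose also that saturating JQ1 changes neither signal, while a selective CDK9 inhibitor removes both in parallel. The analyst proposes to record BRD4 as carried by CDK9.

The assignment is correct. When BRD2, BRD3 and BRD4 appear together on such beads without competition data, they are provisionally treated as direct binders, because some kinase ligands, including LY294002, occupy a bromodomain. Here the deciding evidence is already available. Saturating JQ1 would displace BRD4 held through its bromodomains, yet the protein stays. Selectively displacing CDK9 takes BRD4 with it, as expected for a partner. Record CDK9 as the ligand's target and BRD4 as captured indirectly through CDK9.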